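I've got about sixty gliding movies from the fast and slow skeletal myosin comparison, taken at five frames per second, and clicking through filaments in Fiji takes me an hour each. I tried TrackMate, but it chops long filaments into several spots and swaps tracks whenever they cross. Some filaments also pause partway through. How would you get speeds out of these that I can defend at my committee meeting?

I'd switch to FAST, the Spudich lab's gliding assay software, also distributed as FASTrack. It follows whole filaments and processes movies in batches, whereas TrackMate's default detector looks for round spots, which explains the chopping. FIESTA is a good alternative if you have MATLAB.

If installation takes more than an afternoon, stay in Fiji. Subtract background, blur by about one pixel, threshold, and use TrackMate's mask detector to get one object per filament. Disable merging, splitting and gap closing, and set the linking distance to about 1.5 times the largest expected step. Discard crossings, which show up as sudden jumps in area, since you have filaments to spare. Tune on a few fast and slow movies, then fix the rules and script the rest.

Keep filaments longer than about 1 µm that are tracked for at least ten frames, and measure speed along the path. Check the step size for each myosin. At five frames per second, 6 µm/s gives 1.2 µm steps, which can be mislinked in crowded fields. Slow filaments may move under a pixel, where position noise inflates speed, so measure across enough frames to cover two or three pixels.

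For pauses, set a cutoff just above the apparent speed of stuck filaments, or those in a movie without ATP, measured over the same interval. Report speed while moving as your main result, alongside the fraction of time paused and the fraction of filaments that never move. Show that halving or doubling the cutoff leaves your conclusion intact. If you use FAST, note that its top 5% speed is a different statistic from the mean.

For the committee, plot automated against manual speeds for 20 to 30 filaments per myosin, reusing those you've already clicked. Then show each movie's mean, grouped by preparation, with independent preparations as your n. If you have only one of each, use flow cells and say that the comparison covers those two preparations.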